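A cell biologist would naturally assume that blocking an enzyme leaves its amount unchanged. Yet long exposure to ATP-competitive inhibitors can deplete the kinase AKT, for reasons still unknown. Dividing phosphorylated AKT by total AKT then exaggerates the rise in the phosphorylated form, so each is better measured separately. More generally, a supposed constant may be one of an experiment's responses.

**Exercise**

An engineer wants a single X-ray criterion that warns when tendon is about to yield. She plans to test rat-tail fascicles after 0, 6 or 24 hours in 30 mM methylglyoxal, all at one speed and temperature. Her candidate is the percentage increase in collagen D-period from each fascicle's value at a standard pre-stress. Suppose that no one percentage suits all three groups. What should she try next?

**Solution**

Her criterion treats the starting state as a fixed landmark, but if the treatment shifts that landmark, identical endpoints will receive different scores. The initial period, D₀, stands where total AKT stood, with methylglyoxal as the inhibitor. As it happens, D₀ shortens with incubation, so longer treatment inflates the percentage at any given period. She might discard a usable common threshold.

The cases differ in that D₀ is subtracted as well as used as a divisor. The subtraction does nearly all the harm, so extension in nanometres would disappoint her too.

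Methylglyoxal can lower D₀ by 1–2 nm, a large share of the roughly 2.4 nm between pre-stress and yield in native fibrils. She should therefore begin by comparing D₀ across groups. If it differs, she should replot stress against absolute D, express stiffness in MPa/nm, and demote strain to a secondary measure. She can then compare D at yield, defined by a 0.2% tissue strain offset, and adopt a common threshold only if the confidence intervals show close enough agreement.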